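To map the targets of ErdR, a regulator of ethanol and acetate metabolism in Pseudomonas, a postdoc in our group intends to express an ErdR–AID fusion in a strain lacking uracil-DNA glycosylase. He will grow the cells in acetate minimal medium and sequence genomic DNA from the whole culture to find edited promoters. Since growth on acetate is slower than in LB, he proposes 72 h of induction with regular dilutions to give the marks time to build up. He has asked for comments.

The 72 h endpoint needs testing before he pays for genomes. It assumes that inherited edits must keep adding up, yet with LasR–AIDΔ in glycosylase-deficient Pseudomonas aeruginosa, bulk promoter editing is at its best near 24 h and drops with further induction and passaging. He is changing both regulator and medium, so his cultures could peak earlier, peak later or never decline.

He should pencil in 24 h and run three independent induced cultures in the acetate medium, freezing pellets at 12, 24, 36 and 48 h. From each pellet he should amplify two or three known ErdR targets and Sanger-sequence the bulk products. These must be targets with visible editing, as some true targets show none.

A fall larger than the differences among replicates means that he should use the peak. A plateau or continued rise means that he should use the earliest sample with maximal editing, even if that is 36 or 48 h.

The recommendation is to run this short series first and make the genome libraries from the pellets it selects.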